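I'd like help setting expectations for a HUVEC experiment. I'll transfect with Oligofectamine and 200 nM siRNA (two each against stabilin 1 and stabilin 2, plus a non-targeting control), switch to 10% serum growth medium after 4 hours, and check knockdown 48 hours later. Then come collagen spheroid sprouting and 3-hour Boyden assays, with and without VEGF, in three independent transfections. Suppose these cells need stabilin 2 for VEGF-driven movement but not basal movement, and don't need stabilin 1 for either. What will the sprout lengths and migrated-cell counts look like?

My first thought is that this style of transfection was worked out on hardy lines such as HeLa. It relies on cells taking up the complexes, tolerating a few hours with little serum and staying silenced until the assay ends. HUVECs are more delicate, but they can be transfected this way, and the 48-hour check will show whether delivery worked.

Could 200 nM siRNA cause enough apoptosis to imitate a movement defect? It is a high dose, but exposure before serum returns is brief, and the non-targeting control shares that stress. To mislead me, both stabilin 2 sequences would have to kill substantially more cells than the other three. Even then, I would expect basal sprouting and migration to fall too. Death is therefore a poor explanation for a selective loss of the VEGF response, particularly in a three-hour Boyden assay loaded with equal numbers of viable cells.

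I also wonder whether silencing lasts long enough. Forming spheroids and letting them sprout takes the experiment to roughly 72–96 hours after transfection. Some recovery is possible, but knockdown usually persists over that interval, so I would expect at most a modest weakening of the effect.

I therefore expect the non-targeting cells to show modest basal sprouting and migration, with a clear rise under VEGF, perhaps twofold to threefold as a rough guide. Both stabilin 1 siRNAs should resemble that control with and without VEGF. Both stabilin 2 siRNAs should give normal basal values, but their VEGF-treated sprout lengths and migrated-cell counts should fall well below the stimulated control, towards baseline. Some response will probably remain because knockdown is incomplete, with the more effective siRNA leaving less. The telling result is a smaller VEGF-induced increase over an unchanged baseline in both assays.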